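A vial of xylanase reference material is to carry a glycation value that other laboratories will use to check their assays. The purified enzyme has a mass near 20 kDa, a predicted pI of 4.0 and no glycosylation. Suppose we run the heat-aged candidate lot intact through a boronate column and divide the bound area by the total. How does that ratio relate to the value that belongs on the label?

This enzyme is small, acidic and glycan-free, like a protein whose unstressed form binds heavily in the standard 250 mM ammonium acetate.

For glycated fraction g, the bound fraction is rg + b(1 − g), where r and b are the shares of glycated and unglycated molecules recovered in that peak. It approximates g when b is small and r is high. For that protein, 100 mM cuts unstressed binding to a few percent while little glycated material flows through.

So use magnesium-free 100 mM ammonium acetate, pH 8.6, elute with 400 mM sorbitol, confirm low unstressed binding, and label the ratio an estimate.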